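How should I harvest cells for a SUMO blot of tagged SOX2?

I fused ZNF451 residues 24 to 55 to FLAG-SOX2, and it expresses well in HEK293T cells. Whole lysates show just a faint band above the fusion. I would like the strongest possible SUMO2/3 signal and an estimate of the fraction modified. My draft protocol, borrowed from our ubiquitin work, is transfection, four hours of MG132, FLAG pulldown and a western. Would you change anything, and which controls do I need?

Best answer: Drop the MG132. It looks protective because SUMO chains can trigger degradation, but it can lower modification driven by this module. The probable reason is that SUMO2/3 gets trapped on other proteins, draining the free pool. Your module needs two SUMOs, one to transfer and one on the back of the E2.

1. Express the fusion for 24 to 48 hours, alongside unfused SOX2 and a noncleavable linear SOX2-SUMO2 standard, all FLAG-tagged.
2. Include a fusion with both SUMO-interacting motifs mutated. A single mutant can remain active in cells.
3. Give a parallel well 5 µM ML792, a SUMO E1 inhibitor, for four hours. Real conjugates should vanish.
4. Lyse otherwise untreated cells in cold Tris-buffered saline with 1% Triton X-100, 0.1% SDS, 5 mM EDTA, protease inhibitors and 20 mM N-ethylmaleimide.
5. Immunoprecipitate through FLAG, since whole lysates can hide modification, and blot for FLAG and SUMO2/3.
6. Calculate R = SUMO2/3 signal / FLAG signal. Dividing by the standard's R approximates the modified fraction, although multiple SUMOs per molecule inflate it.

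The evidence for the MG132 effect is thin and other labs' results are mixed, so check it separately for SOX2. Compare vehicle, MG132 (20 µM, four hours), cycloheximide (30 µg/mL, started 30 minutes earlier) and both drugs. Measure R, total fusion, ubiquitin conjugates and free SUMO2/3, using a gel that retains small proteins.

If R and free SUMO fall together while total fusion holds steady, suspect SUMO depletion. Examine the pellet or a hot SDS lysate too, in case the conjugates became insoluble. A target that really undergoes SUMO-dependent degradation may still accumulate, but put MG132 back only if it demonstrably improves your signal.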